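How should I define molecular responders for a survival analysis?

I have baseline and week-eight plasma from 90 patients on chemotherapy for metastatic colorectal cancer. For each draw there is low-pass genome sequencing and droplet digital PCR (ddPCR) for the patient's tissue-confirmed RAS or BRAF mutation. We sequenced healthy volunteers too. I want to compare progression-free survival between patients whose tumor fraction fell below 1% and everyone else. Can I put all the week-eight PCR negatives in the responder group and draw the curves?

That could put patients with plenty of circulating tumor DNA among your responders, because ddPCR can miss its one target while the rest of the genome shows tumor. Simply switching to an ichorCNA cutoff of 1% is also unsafe. Its estimates sometimes bottom out around 5%, even at 6× with low-purity settings, which would leave you almost no responders. Elsewhere they reach zero despite detectable variants.

Settle the groups before looking at survival.

First, and most importantly, find how low your pipeline reads. Run volunteers who are not in the reference panel and patient samples with independent evidence of low burden. Volunteers alone may look deceptively clean. Check correlation with ddPCR in each quartile of positive allele fractions, too. If the estimates stop declining while ddPCR keeps dropping, those values are unquantifiable and cannot be sorted around 1%.

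Second, mark PCR negatives far above that floor as plausible nonresponders. Look for matching copy number changes in tissue and baseline plasma. Clinical course is a useful check, but keep it out of group assignment here, since it is your outcome. Calculate exp(−300 × nanograms assayed × expected allele fraction), the approximate chance of sampling no mutant copies. For 5 ng and 4%, that is exp(−60), which rules out sampling luck.

Third, if 1% lies beneath your floor, add fragment lengths. Take GC-corrected short (100–150 bp) to long (151–220 bp) ratios in 5 Mb windows. Feed their first two principal components, arm-level aneuploidy summaries and normal-mixture weights for fragment length into a random forest trained on ddPCR allele fraction. Your cutoff becomes roughly 0.5% on that scale, assuming diploid heterozygous mutations.

Finally, cross-validate by patient and inspect errors near the cutoff. This model reuses ichorCNA's reads, so it is no independent witness, and it is unproven for residual disease or tumors with quiet genomes. Keep unresolved patients indeterminate, and show the curves with them assigned each way.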